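During inverse transition cycling, a hydrophobic elastin-like protein (ELP) that starts aggregating near 4°C in water can stay mostly in the cold-spin supernatant, with losses that grow with spin time. Writing it off as insoluble abandons recoverable protein, while a 30-minute spin can discard about a third of it.

The transition spans a temperature range and begins at lower temperatures in concentrated solutions, even while they look clear. Early aggregation is a possible cause of the loss, although the rise with time may come mainly from the centrifuge warming the sample. In general, longer spins remove more of whatever is still settling, and warming near the transition creates more particles. A short, properly chilled spin addresses both.

The effect is known for His-tagged ELP[V2Y-45] from inclusion bodies, at above 10 mg/ml in water. The size of the loss and the adequacy of a 2-minute spin shouldn't be assumed for other transition temperatures or centrifuges. With a similar ELP, pre-chill the rotor, start short and keep the pellet.

The cold-spin time below is a demonstrated improvement, and the surrounding steps are a workable recipe.

1. To remove 4 M urea, precipitate the protein with 0.4 M ammonium sulfate and spin for 20 minutes at 25°C and 17,000 g. Urea raises transition temperatures, and limited evidence suggests that this much can put the transition beyond practical warming.
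2. Resuspend the pellet in 4°C water at 7.5 ml per gram.
3. Spin for 2 minutes at 4°C and 17,000 g. For this construct, that halves the loss relative to 30 minutes, though some product still pellets. Whether it costs purity isn't established.
4. Hold the supernatant at room temperature for 30 minutes, then spin for 20 minutes at 25°C and 17,000 g and collect the pellet. Keep this spin full length, because you now want the product to sediment.

To check your own system, spin matched aliquots for 2 minutes and for your usual time, then measure their temperatures. Compare volume-matched pellets and supernatants on a gel, and improve cooling if the samples warmed.

If both spins lose similar, substantial amounts, try re-extracting the pellet in cold water. A little urea is another option to try, though its benefit isn't established. Alternatively, skip cycling. For this construct, ammonium sulfate precipitation alone yields more product at lower purity, while nickel affinity in 4 M urea followed by desalting gives similar purity to cycling with slightly lower yield.

Keep a normal-length cold spin if your ELP is fully dissolved and its transition, at working concentration and salt level, lies far above any temperature the rotor reaches, or if the cold pellet holds negligible ELP. Otherwise, use the shortest spin that gives acceptable purity.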